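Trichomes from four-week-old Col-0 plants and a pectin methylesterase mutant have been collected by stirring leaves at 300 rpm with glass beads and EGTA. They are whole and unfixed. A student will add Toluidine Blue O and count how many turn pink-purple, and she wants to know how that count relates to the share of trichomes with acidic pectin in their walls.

A trichome turns pink-purple only if it has acidic pectin and dye has reached it. Thus, the observed fraction equals the pectin-positive fraction multiplied by the share of those cells that dye has penetrated. Vortexing brings that share near one within five minutes, probably through injury. After stirring it is still small then, so early counts miss most positives. She should therefore stain both genotypes for about 60 minutes in 0.01% dye and count against all trichomes. Because that timing is approximate, she should confirm that the fraction is no higher at 120 minutes.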